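A clear zone of 17 mm around a norfloxacin disc is enough for a staphylococcus to be reported as treatable with the related drug levofloxacin. Resistant Staphylococcus pettenkoferi sometimes meets this standard, probably because the species starts with such large zones that it can lose many millimetres and still qualify.

In expansion microscopy, a specimen is swollen in a gel, and its internal distances are expected to grow in proportion. The microtubules lining a trypanosome exceed the expected spacing, probably because different structures stretch differently, and can fall outside the range searched. Both errors probably come from extending a figure beyond the class that it describes.

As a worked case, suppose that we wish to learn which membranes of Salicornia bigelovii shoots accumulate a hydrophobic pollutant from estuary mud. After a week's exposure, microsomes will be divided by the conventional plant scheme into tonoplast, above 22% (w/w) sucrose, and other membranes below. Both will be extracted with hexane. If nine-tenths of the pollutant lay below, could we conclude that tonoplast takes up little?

Identity is here assigned by a general-purpose dividing line, which misfiles the members of any class whose normal range lies elsewhere. Like the 17 mm limit, the sucrose step can put a sample in the wrong category, and like the microscopist's search range, the upper band can exclude its own target. Pollutant in dense tonoplast would be credited to other membranes.

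The conclusion would be unsound, since tonoplast is not the lightest membrane in every plant. In these shoots its estimated density is 1.11–1.13 g/mL, about 26–31% sucrose, so most belongs to the lower sample. Resolve the microsomes on continuous 20–45% sucrose for about 14 hours at 100,000 × g and 4°C. Compare pollutant, density and membrane markers across twelve fractions, and place any later steps immediately above and below the measured V-ATPase peak.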